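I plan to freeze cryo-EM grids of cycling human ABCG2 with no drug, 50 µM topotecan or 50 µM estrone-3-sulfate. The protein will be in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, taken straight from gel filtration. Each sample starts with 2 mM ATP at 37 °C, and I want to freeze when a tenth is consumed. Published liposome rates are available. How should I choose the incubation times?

Best answer: Aggregates are what most people would ask about, but fresh gel filtration should deal with them. Your timing, though, depends on the ranking of three rates, and the available ranking comes from a different kind of preparation.

Rankings need not survive such a move. Ligand-free and ligand-bound turnover can respond unequally to their environment, so the slowest condition may overtake another.

Liposome figures would tell you to freeze both drug samples earlier than the control. The topotecan sample would then have used less ATP than the control, and you could mistake an effect of unequal ADP levels for an effect of the drug.

Although topotecan speeds ABCG2 up in liposomes, it slows it in these discs, probably by retarding closure of the nucleotide-binding domains. Estrone-3-sulfate still lifts the rate above the high basal level. Measure three phosphate time courses on your grid batch, at 37 °C with 2 mM ATP and 10 mM MgCl₂, and work out when each would reach 0.2 mM phosphate at your grid protein concentration. Expect to freeze estrone-3-sulfate soonest, the drug-free sample next and topotecan last.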